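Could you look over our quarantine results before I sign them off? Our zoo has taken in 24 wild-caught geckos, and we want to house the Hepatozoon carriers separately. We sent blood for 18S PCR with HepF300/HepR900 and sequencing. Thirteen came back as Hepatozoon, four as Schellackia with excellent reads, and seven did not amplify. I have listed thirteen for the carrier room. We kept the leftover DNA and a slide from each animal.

Signing now could put four Hepatozoon carriers in the wrong room. Those primers were made for Hepatozoon, but when a gecko also has an eimeriorinid such as Schellackia, they tend to amplify that instead. The read can be excellent and show no hint of the second parasite.

First, amend those four records to Schellackia positive with Hepatozoon pending, and hold the animals apart.

Next, submit their DNA for hemogregarine-specific PCR, for example with the HEMO pair. Melt-curve qPCR also works, provided the laboratory calibrates it with controls and sequences any second peak.

Meanwhile, examine their slides. Gamonts establish a hemogregarine infection, but seeing none cannot clear an animal. Enter "not detected" only when the new molecular test is negative.

For now, your detected carrier count lies between 13 and 17. If possible, request qPCR for the whole group, because the seven that did not amplify could have light infections. The primer preference is documented from only a few animals, so I can't give odds for your four, but retesting answers that directly.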